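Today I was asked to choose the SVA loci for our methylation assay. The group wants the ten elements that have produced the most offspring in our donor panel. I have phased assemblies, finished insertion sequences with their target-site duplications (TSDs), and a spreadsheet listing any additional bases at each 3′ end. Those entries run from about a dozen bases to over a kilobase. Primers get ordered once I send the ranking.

The dozen-base entries catch my eye, because they are the size of a TSD. A 3′ transduction can be only about 9 bp and consist of the parent's own duplication. If I credit parents only for uniquely mapping segments of 30 bp or more, I lose those offspring. I also penalize prolific parents, whose other offspring in the reference create multiple hits.

So parentage comes before ranking. For short entries, I will shortlist parents by subfamily and shared variants, then align the whole insertion to each with its flanks. The extra bases must match directly after the parent's tail, starting with that parent's TSD. Anything unmatched stays unresolved.

For longer entries, I will set aside hits trailed by poly(A) or enclosed with an SVA in one TSD pair. The remaining origin should usually exist in chimpanzee, and I will look upstream of it for the source.

I don't know how often short matches mislead, so unrelated SVA flanks will be my control. I will rank with and without short assignments and flag loci whose selection depends on them.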